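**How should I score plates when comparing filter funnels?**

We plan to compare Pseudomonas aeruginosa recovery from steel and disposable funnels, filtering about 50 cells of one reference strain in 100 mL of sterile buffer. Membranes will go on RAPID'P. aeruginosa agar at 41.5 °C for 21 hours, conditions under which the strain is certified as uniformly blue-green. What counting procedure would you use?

**Best answer**

Scoring by appearance goes wrong when some true cases look different from the standard, much as an MRI brightness cutoff discards real cortex dimmed by EEG equipment. With this agar, that happens in effluent, where most P. aeruginosa are brown-tinged and plain blue or green colonies are mostly other species. People testing effluent should include brown and restreak on the same medium, which removes about a quarter of picks and very few true ones.

You, however, have a pure culture in sterile liquid, with a known colour under your exact conditions. Your positives meet the rule, and there are no other species to weed out. Count the blue-green colonies directly on the membranes, and compare the funnels.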